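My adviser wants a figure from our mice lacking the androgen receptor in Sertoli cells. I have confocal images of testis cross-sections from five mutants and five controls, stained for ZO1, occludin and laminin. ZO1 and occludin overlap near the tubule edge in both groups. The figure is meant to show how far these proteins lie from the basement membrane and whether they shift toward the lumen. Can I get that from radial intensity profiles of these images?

Yes, radial profiles of those sections will do the job. Cross-sections cause trouble when the question is whether the junctional network is continuous, because an intact mesh and a fragmented one can leave the same basal dots when cut. That question calls for surface views of whole tubules. Your figure concerns distance from the basement membrane, and that direction lies within the plane you imaged.

Choose round tubule profiles, since oblique cuts stretch distances. With the genotypes hidden, draw evenly spaced lines inward from the laminin signal, subtract background, and record where ZO1 and occludin lie along each line. Give the distances both in micrometers and as a fraction of epithelial height, because mutant tubules may be smaller. Sample many tubules, match stages where you can, and average within each mouse before comparing the groups.

If the profiles agree, write that ZO1 and occludin remain near the basement membrane, with no detectable shift toward the lumen. That is a statement about position, and your existing images can support it.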